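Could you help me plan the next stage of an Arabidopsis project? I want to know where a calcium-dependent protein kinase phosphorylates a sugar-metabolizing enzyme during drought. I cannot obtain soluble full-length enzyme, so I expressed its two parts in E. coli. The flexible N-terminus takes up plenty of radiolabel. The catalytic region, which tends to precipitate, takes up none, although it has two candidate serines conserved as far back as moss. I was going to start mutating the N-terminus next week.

Keep the catalytic serines on your list. A bacterial fragment may fold badly and stay unlabeled while a smaller piece of it is a good substrate. There is little evidence on how often, so check yours.

1. Build two fragments around those serines, one of roughly 200 residues and one of about 120 lying within it. Cut inside the catalytic fold, preferably at loops, leaving sequence on both sides of each site.
2. Record solubility, then assay both with calcium present. Run kinase-dead, tag-only and no-substrate controls, and compare background-corrected counts per mole.
3. Pursue the region if either piece labels reproducibly and only with active kinase. Otherwise, trim again or move the ends. Put it aside tentatively only when short, soluble pieces fail, remembering that they could lack a docking site.
4. Mutate conserved sites from all positive regions. Heavy N-terminal labeling is no reason to postpone the others.
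5. Verify the residues by mass spectrometry, including in enzyme from droughted plants, since fragments can expose buried sites. Then test alanine and glutamate versions in a knockout line.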